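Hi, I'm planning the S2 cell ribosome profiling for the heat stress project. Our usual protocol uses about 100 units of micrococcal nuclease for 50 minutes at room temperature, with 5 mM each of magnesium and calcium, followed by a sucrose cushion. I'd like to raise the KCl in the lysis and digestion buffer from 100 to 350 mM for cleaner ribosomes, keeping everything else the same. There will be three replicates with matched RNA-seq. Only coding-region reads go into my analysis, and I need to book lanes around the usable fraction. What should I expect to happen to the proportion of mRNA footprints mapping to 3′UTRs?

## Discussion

The obvious expectation is that the 3′UTR share falls. Higher salt strips loosely bound proteins from RNA and destabilises ribosomes lacking a nascent chain, while elongating ribosomes generally tolerate 350 mM KCl with 5 mM magnesium. So I am not very worried about losing the coding footprints themselves.

But the salt will also be present during digestion, and micrococcal nuclease becomes less active at high ionic strength. Your calcium is adequate, yet that doesn't remove the salt effect, and neither the dose nor the time is increasing to compensate. You could therefore be changing from a sufficient digest to a partial one.

Where would that leave the reads? Incompletely cut coding regions would remain as disomes and longer fragments, which you lose at size selection. Meanwhile, structured or protein-bound stretches of 3′UTR would survive more readily, and some would stay attached to ribosomes or other large complexes. A cushion pellets these together without isolating monosomes, so any pieces of footprint size can enter the library. The gel will remove long fragments, but it cannot tell which short ones came from ribosomes.

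Heat stress could alter genuine 3′UTR occupancy too, although it doesn't decide the buffer comparison within a condition. Replicates would share any digestion bias, and matched RNA-seq would not recover the lost depth.

On balance, I expect the 3′UTR proportion to rise, leaving a smaller usable coding fraction, though labs have had mixed results on whether higher salt does this. I am fairly confident about the weaker digestion, only moderately confident that it outweighs the salt wash, and unable to give you a reliable percentage. I would keep digestion at 100 mM KCl and put the extra salt in the cushion, then book lanes from the coding fraction in one shallowly sequenced pilot library.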